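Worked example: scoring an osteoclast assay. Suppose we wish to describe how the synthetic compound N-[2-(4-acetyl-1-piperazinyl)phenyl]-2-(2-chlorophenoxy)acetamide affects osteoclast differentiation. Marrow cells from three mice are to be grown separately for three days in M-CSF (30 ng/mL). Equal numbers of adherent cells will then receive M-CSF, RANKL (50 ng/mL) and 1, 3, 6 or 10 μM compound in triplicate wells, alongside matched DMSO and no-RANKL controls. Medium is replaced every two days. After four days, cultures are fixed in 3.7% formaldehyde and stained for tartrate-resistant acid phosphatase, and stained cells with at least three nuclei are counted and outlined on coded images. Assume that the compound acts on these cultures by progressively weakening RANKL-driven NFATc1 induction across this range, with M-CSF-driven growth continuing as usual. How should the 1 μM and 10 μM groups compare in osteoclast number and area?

The 10 μM group should have fewer osteoclasts than the 1 μM group, and those that form should be smaller, so total osteoclast area will also be lower. The 1 μM wells should lie closer to the DMSO control.

NFATc1 drives expression of both tartrate-resistant acid phosphatase and fusion proteins such as DC-STAMP. As its induction weakens, fewer precursors become stained cells with three or more nuclei, and those that qualify undergo fewer fusions and spread less.

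Could a lower count simply reflect too few cells to fuse? That would require the compound to kill precursors or slow their growth. Here, equal numbers are plated and M-CSF-driven growth continues normally, so the 10 μM wells should still hold plenty of cells, with more remaining mononuclear and weakly stained or unstained.

Average the triplicates for each mouse and compare doses within mice, giving three biological replicates. The size of the decrease must be measured, but it represents dose-dependent inhibition of differentiation, moving towards the essentially osteoclast-free no-RANKL wells.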